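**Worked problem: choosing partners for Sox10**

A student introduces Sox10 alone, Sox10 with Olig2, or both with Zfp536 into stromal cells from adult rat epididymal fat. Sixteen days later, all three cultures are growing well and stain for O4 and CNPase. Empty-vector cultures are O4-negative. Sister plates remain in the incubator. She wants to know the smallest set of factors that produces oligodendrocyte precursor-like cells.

Declaring Sox10 sufficient would mistake a partial response for conversion. Alone, it makes these cells divide and display O4, while CNPase, like O1, MBP and MOG, is detectable beforehand. Day 16 is also premature, since conversion takes at least three to four weeks. She should stain sister plates around weeks four and six for myelin-associated glycoprotein (MAG), which is initially absent and appears early in converting cells. The ranking score is 100 × branched, small-bodied MAG-positive cells / intact nuclei. Evidence comes from one laboratory, so she should verify that both empty-vector and Sox10-only wells remain largely MAG-negative.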